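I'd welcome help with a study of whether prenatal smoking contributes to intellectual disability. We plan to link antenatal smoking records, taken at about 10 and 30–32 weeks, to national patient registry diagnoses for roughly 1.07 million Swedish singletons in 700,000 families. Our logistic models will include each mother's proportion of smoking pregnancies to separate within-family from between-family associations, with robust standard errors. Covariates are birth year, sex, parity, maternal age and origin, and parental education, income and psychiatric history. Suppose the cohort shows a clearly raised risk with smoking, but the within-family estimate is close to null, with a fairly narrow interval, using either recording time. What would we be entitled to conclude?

Your within-family estimate comes from mothers whose smoking changed between pregnancies, so I would first consider misreporting. Some apparent quitters will still have smoked, and such errors attenuate sibling estimates more than cohort estimates. Erasing a clear effect, though, would require a large share of the discordant pairs to be falsely discordant. Smoking is recorded before any diagnosis, and real changes between pregnancies are common, so partial attenuation is more plausible than complete erasure. Agreement between recording times is somewhat reassuring, although their errors will be correlated.

Mothers who switch may also smoke less than persistent smokers. That limits what you can say about heavy exposure, but would conceal a general effect only if the harm were largely confined to heavy smoking. The usual worry about too few informative families is answered by your fairly narrow interval.

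You could conclude that the cohort association is probably explained largely by genetic or environmental factors shared within families, and that the results argue against a substantial causal effect of prenatal smoking on diagnosed intellectual disability. Report the within-family upper confidence limit, allowing for some attenuation. You could not exclude a small effect or one restricted to heavy smoking, or say which familial factors are responsible.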